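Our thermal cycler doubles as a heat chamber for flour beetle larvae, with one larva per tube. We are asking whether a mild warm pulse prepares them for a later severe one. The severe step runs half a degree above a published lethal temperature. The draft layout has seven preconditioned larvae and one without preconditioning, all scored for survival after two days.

If preconditioning does nothing, deaths fall on tubes regardless of their labels. With D deaths among N larvae, the sole control is among the dead with probability D/N. That is the one-sided Fisher p-value when it dies. Here, three treated survivors give 5/8, and even seven give 1/8. No outcome demonstrates protection.

The published temperature cannot fill the gap. It might reflect one larva, and a slightly hotter block might spare half. Until your own untreated runs settle this, allocate randomly on the assumption that controls can live. Distinguishing 90% survival from 50% requires about 26 larvae per group.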